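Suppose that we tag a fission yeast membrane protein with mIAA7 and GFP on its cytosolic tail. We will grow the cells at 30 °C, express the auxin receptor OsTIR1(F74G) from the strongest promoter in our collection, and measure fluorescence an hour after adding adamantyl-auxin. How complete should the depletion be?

One input has been set to its maximum with nothing lower for comparison. Useful output often peaks partway up such a scale, because further drive encourages competing processes. Porous polymer beads made from oil droplets in water are an example. Adding oil enlarges their pores and then shrinks them again, possibly because slow hardening lets the pore-forming ingredient escape.

Our input is receptor, so a forecast of near-total loss may be optimistic, and we could wrongly blame the tag.

In budding yeast, receptor from the very strong TDH3 promoter can leave more target than receptor from the moderate ADH1 promoter, and can degrade more before treatment. ADH1 already removes over 95% of many fairly abundant proteins in an hour. For fission yeast, a similar penalty is only a suspicion. Build weak and moderate versions too, add 0.5 µM adamantyl-auxin, and sample at 0, 30 and 60 minutes alongside a tagged strain without receptor. Keep the promoter that leaves least target with acceptable loss before treatment.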